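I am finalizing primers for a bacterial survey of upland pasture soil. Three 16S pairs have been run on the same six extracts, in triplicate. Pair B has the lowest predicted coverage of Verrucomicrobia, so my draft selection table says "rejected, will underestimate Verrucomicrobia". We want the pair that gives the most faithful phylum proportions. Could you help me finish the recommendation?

That table entry could have the error backwards. Pair B will overestimate Verrucomicrobia if your pasture's lineages amplify better than the community average, whatever their database coverage.

Run group-specific and total-bacteria qPCR on those six extracts, including the other dominant phyla. For every pair, calculate read share / (group copies / total copies). Favour ratios near one, counting both excesses and shortfalls beyond replicate variation. Verify major conflicts with a mock community, because qPCR is imperfect too. Also compare weighted scores with raw mismatch counts, which limited evidence suggests may predict reads better.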